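Co-transfection is meant to make cultured cells express several plasmids together. With three or more, many cells expressing one lack another, for unknown reasons. Counting by a single marker therefore includes incomplete cells and understates output per complete cell. The general difficulty is that treating a population doesn't establish what happened to each member.

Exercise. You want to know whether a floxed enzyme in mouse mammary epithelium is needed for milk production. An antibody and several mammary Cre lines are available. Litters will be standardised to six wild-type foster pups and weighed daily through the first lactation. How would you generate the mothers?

Solution. Cre corresponds to the plasmid mixture, and a Cre-positive genotype to the single marker. Alveoli that retain the enzyme might feed the litter adequately, making it seem unnecessary. Transfected cells can be sorted, but a nursing gland can't, so coverage must be secured through the driver.

This is a suspicion borrowed from the intestine, where Villin-Cre lines can give different answers. Lsd1 mutants made with the constitutive Robine line can retain 10-40% normal epithelium and look healthy, probably through compensation. Those made with the fully deleting JAX 021504 grow poorly and develop diarrhea. Not all labs find the same, so test your own combination.

Identify candidate drivers by allele, and stain lactating glands from several pilot knockouts for the enzyme. Count positive epithelial cells across each gland, breed the cohort only if these are nearly absent, and recount at the endpoint.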